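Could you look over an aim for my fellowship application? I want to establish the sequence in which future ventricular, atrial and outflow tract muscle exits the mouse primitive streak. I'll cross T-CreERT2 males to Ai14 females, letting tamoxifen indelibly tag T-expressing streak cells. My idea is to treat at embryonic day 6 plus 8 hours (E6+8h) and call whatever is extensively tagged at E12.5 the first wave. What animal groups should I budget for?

Budget for five treatment times and a vehicle group. With your genotype, E6+8h treatment tags the bulk of atrial and outflow muscle but just a third or so of ventricular muscle, the true first wave.

Count E0 from a two-hour mating. Gavage each mother once, at E6+8h, E6+21h, E7, E7+7h or E7+11h, with 0.08 mg tamoxifen per unit body weight (per gram is the likely reading). Quantify tagged muscle by region at E12.5. Rewrite the aim so that the first wave is the tissue that loses its tag soonest as treatment is delayed.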